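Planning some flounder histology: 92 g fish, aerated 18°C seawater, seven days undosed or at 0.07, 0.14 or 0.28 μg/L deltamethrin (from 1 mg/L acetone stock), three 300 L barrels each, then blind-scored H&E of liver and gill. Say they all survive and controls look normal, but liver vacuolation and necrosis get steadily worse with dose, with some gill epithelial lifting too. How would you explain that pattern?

I'd read that as dose-dependent, sublethal deltamethrin injury. Pyrethroids cross the gills readily and fish clear them slowly, so tenths of a microgram per litre can do damage within a week. Liver vacuolation fits disturbed lipid or water handling, progressing to necrosis as injury increases, probably with oxidative stress contributing. Epithelial lifting is a common response at the gill surface where the chemical enters.

I did wonder about the acetone, since it rises with dose and your controls get none. The top dose takes 84 mL of stock per barrel, which is 0.028% by volume, or roughly 220 mg/L. That exceeds the customary 0.01% solvent limit, so a stronger stock or matched acetone in the controls would be tidier. Still, acetone's lethal concentrations in fish run to several thousand mg/L, it is a weak liver toxicant, and aeration will remove some. It is very unlikely to produce graded necrosis at these levels, whereas deltamethrin is within roughly an order of magnitude of concentrations that kill many fish. I'd attribute the lesions to the insecticide.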